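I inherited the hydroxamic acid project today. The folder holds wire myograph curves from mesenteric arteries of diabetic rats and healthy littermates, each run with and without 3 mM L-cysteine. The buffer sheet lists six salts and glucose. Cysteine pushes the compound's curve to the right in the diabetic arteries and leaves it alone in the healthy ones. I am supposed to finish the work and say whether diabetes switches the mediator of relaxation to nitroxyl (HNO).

Before I believe in a switch, I need to know whether HNO could have been detected in the healthy arteries. I see no chelator on that sheet. Without one, even Angeli's salt, which is known to release HNO, can escape cysteine added minutes earlier in healthy mesenteric vessels. Diabetic vessels can still show clear inhibition in that buffer, so I could get this very pattern with one mediator throughout. For now I will record the healthy result as inconclusive, with the recipe beside it.

EDTA brings the inhibition back, so my first job is to remake all the Krebs with 26 µM. The suspected culprit is copper turning HNO into nitric oxide (NO), but that is unproven, and the EDTA evidence covers only one donor in this artery. I must check that it works here.

That means running Angeli's salt beside our compound in both groups of rats. Each gets a complete curve alone and another after five minutes in 3 mM cysteine.

Separate rings will get 100 µM hydroxocobalamin for 15 minutes to test for NO. DEA/NO should move some four- to eightfold. If our compound resists hydroxocobalamin, I still cannot assume that cysteine is working. ODQ blunts both mediators, so it would settle nothing.

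I will compute ΔpEC50 = control pEC50 − scavenger pEC50, and fold shift = 10^ΔpEC50. I will put confidence intervals on ΔpEC50 and on the change in maximum, and accept either a rightward shift or a depressed maximum as inhibition.

Then I will judge each group separately. If neither agent is inhibited, the assay failed. If only Angeli's salt is, extracellular HNO is unlikely. If both are, I can write "supports HNO", but nothing stronger, since cysteine can interfere with sulfide donors too.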